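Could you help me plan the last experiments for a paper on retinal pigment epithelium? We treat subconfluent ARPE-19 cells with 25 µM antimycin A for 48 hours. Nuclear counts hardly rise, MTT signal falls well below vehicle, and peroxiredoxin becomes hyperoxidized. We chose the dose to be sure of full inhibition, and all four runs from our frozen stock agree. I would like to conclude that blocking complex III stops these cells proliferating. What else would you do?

The usual finish is another repeat, with the high dose and oxidative marker offered as proof of mechanism. That only retests your stock. Antimycin is a fermentation-derived mixture, and high doses may expose other activities. In H9c2 cells, one lot can cause arrest while others leave growth nearly normal, despite comparable hyperoxidation. The evidence is narrow and the cause unresolved, so ARPE-19 cells need their own test. They may well be truly sensitive.

The first two steps matter most.

1. Assemble about three distinct lots from at least two suppliers, including your current one. Write down the lot numbers and save some original material.
2. Put every lot and matched vehicle into each independent run, at several doses up to 25 µM. Check oxygen consumption early and late to establish that inhibition lasts.
3. Use one serum batch throughout, then confirm in a second, because serum can alter the response.
4. Count nuclei at dosing and at 48 hours, and measure EdU incorporation. Compute doublings as log2(final count/initial count), then subtract the vehicle value for each lot. MTT can conceal cell loss if cells enlarge. Add Annexin V/7-AAD to catch mild death that caspase-3 or TUNEL assays may miss.
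5. Probe ATF4, CHOP and HO-1 for all lots on one blot. Unusually strong induction by one lot is a warning, although there is no validated threshold.
6. If possible, test myxothiazol, an unrelated complex III inhibitor.

Your conclusion is supported if the lots all arrest growth at doses that block respiration, especially if myxothiazol agrees. If even one keeps respiration blocked throughout while the cells divide, complex III inhibition is insufficient under your conditions. In either case, show every lot in the paper, because an average would bury any disagreement.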